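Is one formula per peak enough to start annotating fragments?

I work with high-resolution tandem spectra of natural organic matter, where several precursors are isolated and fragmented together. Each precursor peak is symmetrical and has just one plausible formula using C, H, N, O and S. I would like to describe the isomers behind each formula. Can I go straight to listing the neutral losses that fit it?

Best answer: Check the losses that don't fit first. A symmetrical peak, especially one assigned CHOS, may also hold unresolved ions containing P, Cl or F, which formula-compatible losses cannot reveal. Subtract each measured product mass from each measured precursor mass in the window, using singly charged ions. Compare the differences, starting at ±0.2 mDa, with same-polarity reference losses that include those elements. If such contradictory matches recur more often than decoys, flag the peak and reassign it with the extra elements. How common this is remains unknown, so seek confirmation through isotopologues or higher resolution.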